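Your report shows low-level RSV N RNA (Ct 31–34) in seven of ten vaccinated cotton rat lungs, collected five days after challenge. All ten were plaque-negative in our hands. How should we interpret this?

The most likely explanation is that the vaccine strongly restricted infection, leaving a little viral RNA behind. The results are compatible, because PCR is more sensitive than plaque assay and also detects noninfectious material.

There are three possibilities worth separating:

- Residual inoculum or a brief, cleared infection is likeliest. An assay specific for viral mRNA or antigenome on the remaining RNA would support replication if clearly positive, although a negative is weak evidence at these levels.
- A little live virus may have been missed, through freezing losses or neutralization by antibody during homogenization. Spike a known amount of virus into vaccinated and naive lung homogenates and compare recovery.
- Carryover from strongly positive lungs is possible. Check the extraction blanks, no-template controls and any unchallenged lungs, and re-extract from retained tissue if any amplified.

The most useful comparison is with your unvaccinated, challenged controls. Provided they yielded plaques as expected, each 3.3 cycles of difference represents roughly tenfold less RNA. Don't read much into seven positives versus three negatives, as they may simply straddle the detection limit.

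With clean controls, I'd report this as "no infectious virus detected, with low-level RSV RNA in 7 of 10 animals," giving both detection limits and avoiding any claim of sterilizing immunity. Next time, a group given UV-inactivated virus would help show how much signal the inoculum alone leaves.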